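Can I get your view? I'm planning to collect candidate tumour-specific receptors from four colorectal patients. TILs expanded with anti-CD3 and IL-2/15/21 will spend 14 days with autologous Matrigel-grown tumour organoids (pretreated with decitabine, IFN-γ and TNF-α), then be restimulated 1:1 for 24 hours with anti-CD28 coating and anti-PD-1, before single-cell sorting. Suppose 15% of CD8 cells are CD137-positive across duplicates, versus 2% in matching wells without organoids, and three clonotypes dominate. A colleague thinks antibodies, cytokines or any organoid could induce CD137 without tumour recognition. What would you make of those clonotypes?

The receptors begin in a mixture of tumour-reactive and bystander TILs. Anti-CD3 expansion and coculture reshape that mixture, losing some clones and enlarging others, so dominance alone does not establish recognition. However, CD137 induced by the initial anti-CD3 should have subsided over 14 days.

At restimulation, anti-CD28, anti-PD-1 and any residual cytokine effects are shared with the wells lacking organoids. They would need to explain most of the 15%, yet yield only 2%. Roughly 13 of every 15 positive cells therefore depend on organoids.

Could any organoid do this? CD137 induction on CD8 cells is mainly driven by the T-cell receptor, and autologous cells supply no allogeneic stimulus. Mouse Matrigel proteins could be presented, but as exogenous antigens they chiefly concern CD4 cells. Antigen-independent activation is unlikely to produce a sevenfold rise concentrated in three clonotypes. Recognition of normal or decitabine-induced antigens remains possible for individual receptors.

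The three clonotypes are therefore probably organoid-reactive and are good tumour-specific candidates, especially if enriched relative to the CD137-negative fraction. Proceed with sorting and clone their paired chains. Establish specificity by testing the re-expressed receptors against treated and untreated tumour organoids and matched normal organoids, with and without HLA class I blockade.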